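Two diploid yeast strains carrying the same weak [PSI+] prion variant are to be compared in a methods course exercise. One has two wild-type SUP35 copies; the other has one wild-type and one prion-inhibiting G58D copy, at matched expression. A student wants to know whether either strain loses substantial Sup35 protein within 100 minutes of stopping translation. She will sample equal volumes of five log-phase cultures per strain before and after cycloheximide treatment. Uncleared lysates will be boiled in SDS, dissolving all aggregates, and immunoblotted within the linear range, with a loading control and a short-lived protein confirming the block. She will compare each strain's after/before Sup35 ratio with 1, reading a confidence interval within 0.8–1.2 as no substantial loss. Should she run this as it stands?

The first thing to consider is whether Sup35 could seem to disappear when it has only changed state. G58D can shift the balance between aggregated and soluble protein, so a cleared lysate or incomplete solubilisation could mislead her. She is keeping the whole lysate and dissolving all aggregates, however, so both pools reach the blot. Even a change in prion status would not in itself alter that total.

Growth is the next possibility. Cells can finish dividing after cycloheximide is added, reducing the protein per cell without any degradation. Equal culture volumes avoid this problem, because division does not change the amount of Sup35 per millilitre. With translation stopped, a stable loading control also stays constant per volume while correcting for extraction and loading. Continued synthesis could conceal degradation, but the short-lived protein checks the block, and working in the linear range prevents saturation from hiding a fall.

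In the heterozygote, the blot will presumably combine wild-type and G58D protein, so modest loss of one form would be diluted by the other. Her question is about each strain's total Sup35, though, so the sum is the right quantity. Cycloheximide might also alter turnover compared with growing cells, but she is asking specifically what happens after translation stops.

That leaves precision. With five cultures, a 95% interval extends about 1.24 standard deviations either side of the mean, so ratios centred on 1 need a standard deviation below about 0.16. That is plausible for careful paired blots, though not guaranteed. Her rule already protects her here, since noisy data would give a wide, inconclusive interval and would not be accepted as showing stability.

Yes, she should run it as it stands. An interval within 0.8–1.2 would support no substantial loss of total Sup35 in that strain over those 100 minutes.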